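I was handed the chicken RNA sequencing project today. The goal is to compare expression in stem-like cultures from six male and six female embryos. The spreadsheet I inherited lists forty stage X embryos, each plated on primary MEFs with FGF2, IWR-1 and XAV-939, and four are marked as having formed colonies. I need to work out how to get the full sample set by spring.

I will replace the MEFs with inactivated STO cells first. Chicken blastoderm mostly differentiates on primary MEFs in this medium, even with both inhibitors, so simply repeating the procedure would waste about nine embryos in ten. On STO, most should yield colonies.

I will keep both inhibitors, use 4 ng/mL FGF2, and try spare embryos first, since our breed could behave differently. All twelve samples must come from STO so that feeder type cannot confound the comparison. I will harvest at one early passage, because these cultures are short-lived.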